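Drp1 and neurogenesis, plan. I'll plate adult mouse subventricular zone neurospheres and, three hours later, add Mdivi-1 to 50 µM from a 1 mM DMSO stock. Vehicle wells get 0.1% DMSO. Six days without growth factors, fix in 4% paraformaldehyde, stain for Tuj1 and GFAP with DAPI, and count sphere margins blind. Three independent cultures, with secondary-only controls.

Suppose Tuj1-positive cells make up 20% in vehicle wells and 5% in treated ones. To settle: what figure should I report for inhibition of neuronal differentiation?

At face value, 20% falling to 5% is 75% inhibition. But 50 µM from a 1 mM stock is a 1:20 dilution, so treated wells get 5% DMSO, fifty times the vehicle level. Could dying neurons mimic blocked differentiation? Yes, and the solvent alone would suffice: six days in 5% DMSO will probably kill or arrest much of the culture. No inhibition figure can be attributed to Mdivi-1 from this design. I'll make a 50 mM stock and dilute it 1:1000, giving 0.1% DMSO in both groups, then count total and pyknotic nuclei alongside Tuj1 to check for cell loss before reporting a figure.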